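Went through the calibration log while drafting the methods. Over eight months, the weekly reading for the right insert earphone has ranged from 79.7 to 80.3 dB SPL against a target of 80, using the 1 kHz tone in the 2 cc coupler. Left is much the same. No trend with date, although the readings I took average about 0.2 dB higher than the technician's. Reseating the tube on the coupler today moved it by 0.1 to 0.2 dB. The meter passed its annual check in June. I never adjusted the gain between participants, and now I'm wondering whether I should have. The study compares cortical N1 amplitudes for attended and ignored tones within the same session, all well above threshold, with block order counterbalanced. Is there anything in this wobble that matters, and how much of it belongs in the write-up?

Nothing in that wobble matters, and you were right to leave the gain alone. Staying within 0.3 dB of target for eight months is excellent stability. Reseating alone moves the reading by 0.1 to 0.2 dB, so much of the spread is probably the measurement itself, and a slightly different seating habit could easily explain the gap between you and the technician. Adjusting the gain would mostly have meant chasing that noise.

Your design also protects the result. Attended and ignored tones are compared within a session, so any small level offset applies to both, and counterbalancing covers order effects. Well above threshold, a few tenths of a decibel has a negligible effect on N1 anyway. You need no correction, covariate or exclusions.

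Two sentences in the methods will do: "Insert earphone output was checked weekly in a 2 cc coupler using a 1 kHz tone. Levels remained within 0.3 dB of the 80 dB SPL target over eight months, without gain adjustment." Use the left earphone's figure if it is slightly wider, and add the earphone, coupler and meter models. The operator difference and reseating check can stay in the log.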